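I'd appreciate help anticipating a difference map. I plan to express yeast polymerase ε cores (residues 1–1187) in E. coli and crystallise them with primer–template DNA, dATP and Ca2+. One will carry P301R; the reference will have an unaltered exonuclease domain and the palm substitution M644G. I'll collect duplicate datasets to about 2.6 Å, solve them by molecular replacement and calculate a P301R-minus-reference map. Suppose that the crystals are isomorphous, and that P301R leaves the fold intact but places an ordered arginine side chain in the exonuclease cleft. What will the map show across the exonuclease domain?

Let's start with what we are subtracting. With isomorphous crystals, everything shared cancels, and we see both substitutions plus whatever they move. Our reference isn't wild type, so we should ask whether M644G could put features into the exonuclease domain. Removing a methionine leaves a cavity and can let its neighbours relax, but residue 644 lies in the palm, tens of ångströms from the exonuclease site. To mislead us, that change would have to propagate between domains and shift ordered atoms by several tenths of an ångström. With the same DNA, nucleotide and lattice holding both proteins, that is unlikely. Its signature should be local, and positive, because the P301R protein retains Met644.

We might also worry that an intact exonuclease would digest the primer in the reference and give us different complexes. Calcium supports that reaction very poorly, so without appreciable magnesium carryover, both should hold their DNA in the polymerase site. Calcium can still occupy the exonuclease site, however, and a nearby guanidinium could displace water or perturb a metal. Any such feature would be a local consequence of P301R.

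Across the exonuclease domain, then, we should see an essentially flat map with one main feature: positive density extending from residue 301 into the cleft, marking the arginine side chain. We may see a smaller negative feature where the proline ring was, although overlapping atoms will partly cancel, and perhaps small peaks at neighbouring side chains, waters or calcium. There should be no widespread positive and negative pairs indicating domain movement. At 2.6 Å we can expect to follow the arginine's direction, though not its precise hydrogen-bond geometry. The separate positive peak at Met644 gives us a handy check on the map's sign and sensitivity, and the reference is suitable for this comparison.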